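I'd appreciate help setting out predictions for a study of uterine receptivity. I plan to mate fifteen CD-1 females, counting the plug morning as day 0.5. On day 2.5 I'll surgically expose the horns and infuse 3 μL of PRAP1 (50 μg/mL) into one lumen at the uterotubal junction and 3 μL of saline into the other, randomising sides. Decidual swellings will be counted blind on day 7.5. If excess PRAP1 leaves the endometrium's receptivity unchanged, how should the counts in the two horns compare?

A decidual swelling normally records a competent blastocyst meeting a responsive endometrium, so the count depends on both. On day 2.5 the embryos are mostly still in the oviduct, and they enter the uterus over roughly the next half day to a day, where they could meet residual PRAP1. The dose is only 150 ng, subject to dilution, leakage and uptake, and PRAP1 is a normal uterine secretion. To produce a clear deficit, what remains would have to disable a couple of the six or seven embryos in each treated horn. That is possible, particularly with endotoxin or preservative in the preparation, but nothing given makes it the expected outcome.

The infusion itself could also alter counts. Three microlitres is substantial for a mouse uterine lumen and may displace embryos, while trauma can provoke decidual swellings without embryos. However, day 2.5 precedes peak decidual sensitivity, and both horns receive the same puncture and volume. These effects may lower or scatter the counts but should not favour either side. Mouse embryos essentially do not migrate between horns, so each horn keeps its own supply.

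If receptivity is unchanged, the counts should therefore be about equal on average, with a mean paired difference near zero. A rough expectation is five to seven swellings per horn, or fewer if surgery causes losses. Individual females will often differ by several sites between sides because the ovaries ovulate unequally, and some plugged females will not be pregnant, so small effects could be missed. A consistent deficit on the PRAP1 side would show impaired implantation or early decidual development. Assigning it specifically to receptivity would then require showing that embryos exposed to the same preparation still develop and implant normally in untreated recipients.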